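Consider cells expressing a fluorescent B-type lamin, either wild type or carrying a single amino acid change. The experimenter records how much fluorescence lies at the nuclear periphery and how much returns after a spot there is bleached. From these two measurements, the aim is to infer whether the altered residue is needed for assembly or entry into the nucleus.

Peripheral signal reflects molecules held by polymerization, farnesyl anchoring, or both. Slow recovery reflects the same restraints. If anchoring suffices, weakening polymerization changes neither measurement, so their agreement cannot clear the mutation. Isolating the residue's contribution therefore requires blocking farnesylation, by changing the CaaX cysteine to serine. Since that itself alters targeting, wild type needs the same change. For each readout, calculate mutant minus wild type, once anchored and once unanchored, matching cells, expression and compartment. A difference only when unanchored suggests masking. Direct support is limited to fly lamin, and this comparison tests it elsewhere.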